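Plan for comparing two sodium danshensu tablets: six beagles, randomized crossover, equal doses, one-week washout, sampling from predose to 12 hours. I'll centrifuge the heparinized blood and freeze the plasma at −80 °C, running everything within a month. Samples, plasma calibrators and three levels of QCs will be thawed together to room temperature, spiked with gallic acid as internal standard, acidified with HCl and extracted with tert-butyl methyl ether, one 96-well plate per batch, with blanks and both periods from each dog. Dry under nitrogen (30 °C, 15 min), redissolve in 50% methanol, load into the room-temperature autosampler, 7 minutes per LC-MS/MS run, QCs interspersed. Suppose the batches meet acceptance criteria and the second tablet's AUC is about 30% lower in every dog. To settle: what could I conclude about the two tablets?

Danshensu is a catechol and can oxidise, so could degradation explain the gap? It would have to remove about 30% more from the second tablet's samples in every dog. Once in plasma, the drug is the same molecule from either tablet, and each dog's two periods are thawed, extracted and run together. Storage differs by only a week at −80 °C, and randomised order puts that extra week on different tablets in different dogs. A full plate takes roughly 11 hours to inject, but drift of that size would show in the interspersed QCs, which passed. Any shared fractional loss cancels in the AUC ratio, so degradation is not a credible explanation.

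Six of six in the same direction also argues against chance or a period effect. I'll analyse log AUC with period and sequence in the model and report the geometric mean ratio with its 90% confidence interval.

The second tablet gives lower systemic exposure, about 70% of the first over 12 hours in these dogs, and that ratio falls outside the usual 80–125% bioequivalence range.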